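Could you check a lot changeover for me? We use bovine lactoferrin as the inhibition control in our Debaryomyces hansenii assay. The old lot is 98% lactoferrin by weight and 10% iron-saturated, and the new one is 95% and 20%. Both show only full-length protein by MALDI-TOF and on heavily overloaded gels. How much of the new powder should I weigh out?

Match the free binding capacity, which is purity multiplied by the unsaturated fraction. Your old lot gives 0.98 × 0.90 = 0.882, and the new one gives 0.95 × 0.80 = 0.760. Start with 1.16 times your usual mass.

Such scaling can be wrong by an order of magnitude when one powder is rich in antifungal fragments and the other is intact. Your spectra and overloaded gels show that both lots are intact, so the ordinary adjustment is reasonable. Confirm it on your routine control plate, expecting agreement within one twofold dilution.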